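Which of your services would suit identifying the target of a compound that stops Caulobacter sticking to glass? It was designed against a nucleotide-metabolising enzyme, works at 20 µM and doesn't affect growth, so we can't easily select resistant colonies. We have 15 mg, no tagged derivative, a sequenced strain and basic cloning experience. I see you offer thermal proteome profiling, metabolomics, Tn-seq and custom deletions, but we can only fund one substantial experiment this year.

I'd choose thermal proteome profiling. It needs no tag or resistant mutants, and it can reveal binding to proteins other than your intended enzyme. Your 15 mg should be ample.

1. First, check that the effect is biological. Compare compound-pretreated, rinsed glass with untreated glass, check swimming, and stain holdfast with fluorescent wheat germ agglutinin. Lost holdfast would make cyclic di-GMP signalling a good suspect.
2. Submit intact cells treated for about 30 minutes with vehicle, 20 µM and 100 µM compound, in triplicate. Include an inactive analogue if you have one, and ask us to confirm that your intended enzyme is detectable before the full run.
3. Delete or overexpress the best hits yourselves. Deleting an inhibited target should mimic treatment and leave little further drug effect, while overexpression often raises the dose needed. If a deletion still sticks, search your genome for paralogs by protein similarity before rejecting that enzyme family, since a copy that makes little of the total product may control adhesion. This doesn't hold everywhere, so check each copy's mutant with and without compound.

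Profiling can miss scarce or membrane proteins, so no shift doesn't exclude a target. Metabolomics would be better if you only wanted to test the intended pathway, and a custom deletion if you already had strong evidence for one enzyme. Tn-seq would mostly return general adhesion genes.

You can also select for resistance cheaply through sticking. Grow several independent cultures with compound and coverslips, transfer the washed coverslips to fresh treated medium for several rounds, then sequence clones that adhere. Run untreated lines alongside to recognise generally stickier mutants.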